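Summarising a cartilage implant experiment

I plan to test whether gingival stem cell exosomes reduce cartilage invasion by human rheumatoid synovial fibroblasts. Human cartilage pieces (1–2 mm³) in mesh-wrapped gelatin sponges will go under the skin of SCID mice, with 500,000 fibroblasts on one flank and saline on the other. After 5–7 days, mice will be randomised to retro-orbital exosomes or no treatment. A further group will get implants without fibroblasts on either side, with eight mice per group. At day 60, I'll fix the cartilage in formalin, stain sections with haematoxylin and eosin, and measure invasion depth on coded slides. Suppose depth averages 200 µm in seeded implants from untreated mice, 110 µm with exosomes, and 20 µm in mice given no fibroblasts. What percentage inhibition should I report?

The percentage depends on how much of the measured depth is due to adding the human fibroblasts. SCID mice lack functional T and B cells but still have macrophages and fibroblasts, which will grow into a gelatin sponge over 60 days. Haematoxylin and eosin cannot reliably distinguish mouse fibroblasts from human ones, so host cells could be scored as invasion.

To change the interpretation, host cells would need to erode cartilage on their own to a depth approaching that in seeded implants. Your group without fibroblasts tests this directly, with the same cartilage, sponge and time in the animal. It gives 20 µm, only a tenth of the untreated value. Even if exosomes abolished that background entirely, it would explain just 20 µm of the 90 µm reduction. Any extra host cells recruited by the human fibroblasts are part of the damage those fibroblasts cause, so they belong in this endpoint. Host colonisation therefore doesn't undermine the result.

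That separate group is also the right baseline. Rheumatoid synovial fibroblasts can migrate to cartilage on the opposite flank, so the saline implants in seeded mice are not a true blank.

Subtracting the background leaves 200 − 20 = 180 µm of fibroblast-dependent invasion in untreated mice and 110 − 20 = 90 µm with exosomes. Inhibition is then (180 − 90)/180, or 50%. Without subtraction, the reduction in total depth is 90/200, or 45%, so state which calculation you used. Show all three group means and give a confidence interval with the mouse as the unit, eight per group.

Report that exosomes inhibited fibroblast-dependent cartilage invasion by 50% after background subtraction, with mean depth falling from 200 to 110 µm.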